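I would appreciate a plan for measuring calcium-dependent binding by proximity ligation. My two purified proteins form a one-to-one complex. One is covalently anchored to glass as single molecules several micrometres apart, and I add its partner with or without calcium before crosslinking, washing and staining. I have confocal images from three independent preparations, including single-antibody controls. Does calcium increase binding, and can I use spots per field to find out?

A hasty total would mistake background spots for binding, so use your single-antibody coverslips to establish that background. Beyond that, ordinary counting suits this experiment.

Counts become doubtful when a stimulus gathers proteins into clusters. With STIM1 and Orai1 in cells, store depletion can enlarge spots without increasing their number. Findings vary among labs for untested reasons, so in that setting you would compare count, area and intensity in your own controls before choosing. Your anchored molecules are far apart, cannot move and each bind one partner. Additional detected complexes will therefore appear as separate spots.

Use coverslips with matched coating density and amplification time. Subtract image background, apply one threshold per experiment, and exclude noise with a minimum particle size. Count spots in fields chosen without looking at the signal, divide by the imaged area, and subtract the background spot density. Average the fields for each condition, then compare calcium with no calcium across the independent preparations. Report the change as relative binding, since the assay detects only a fraction of complexes.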